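Water spreads perfectly over a hydrogel implant bearing a thick coat of water-attracting polymer. Yet in mice that implant can scar more than a bare one, probably because prolonged chain growth roughens it. A very thin coat can prevent scarring while hardly changing wetting.

Bacterial geneticists face a similar reversal when donor cells deliver editing DNA by mating. Adding many more donors can produce fewer edited cells, because recipients die from repeated encounters. The mechanisms differ, but in both cases the useful result peaks before the treatment does.

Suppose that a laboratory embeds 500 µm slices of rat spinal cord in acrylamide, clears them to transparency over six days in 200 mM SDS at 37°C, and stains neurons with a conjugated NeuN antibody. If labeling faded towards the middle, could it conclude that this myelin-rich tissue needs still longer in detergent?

It could not, because only one forceful setting would have been tried, and that might lie beyond the peak. Detergent time corresponds to coating thickness or donor number, and transparency, like wetting, is only a proxy. Longer clearing could deepen the very loss it was meant to cure.

In similarly prepared mouse brain, labeling can be best after one to two days and shallower by three, probably because antibody binding sites are damaged. Results vary between laboratories, and cord needs its own test. Clear matched slices for one, two, three and six days, stain for 18–24 hours, and image identically. Choose the time that keeps each antibody's signal bright furthest into the slice.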